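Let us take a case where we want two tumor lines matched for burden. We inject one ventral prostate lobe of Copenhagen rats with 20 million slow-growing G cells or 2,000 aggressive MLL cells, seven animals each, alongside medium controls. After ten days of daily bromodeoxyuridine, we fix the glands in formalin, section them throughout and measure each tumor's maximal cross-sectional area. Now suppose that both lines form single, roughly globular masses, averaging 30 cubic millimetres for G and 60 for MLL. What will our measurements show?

I need to turn these volumes into areas, since area is what gets measured. A 30 cubic millimetre sphere has a radius of about 1.93 mm and a central section of 11.7 square millimetres. At 60 cubic millimetres, I get 2.43 mm and 18.5 square millimetres.

Could a single section misrepresent the size? It could for branching or multifocal growth, but these are single, globular masses, and sectioning throughout will find their widest planes. To erase the difference, the MLL tumors would have to be twice as deep as the G tumors at the same cross-section, which doesn't fit that description. I also expect some processing shrinkage, but it should affect both lines broadly alike.

So I expect maximal areas of roughly 12 square millimetres for G and 19 for MLL, both somewhat smaller after processing. MLL will measure about 1.6 times larger, because area scales with volume to the two-thirds power. The tumors are in the same size range, but I would raise the area ratio to the power 1.5 before judging the match, which recovers the twofold difference in burden.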